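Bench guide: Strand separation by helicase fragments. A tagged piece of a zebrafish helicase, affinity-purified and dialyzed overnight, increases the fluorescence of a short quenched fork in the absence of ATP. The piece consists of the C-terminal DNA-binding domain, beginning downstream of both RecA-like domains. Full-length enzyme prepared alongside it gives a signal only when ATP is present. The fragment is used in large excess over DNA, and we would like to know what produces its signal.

Test directly for nuclease activity and passive melting. Constructs containing the motor core can apparently carry nucleotide through overnight dialysis, and those call for an A260/A280 comparison, longer dialysis and another ATP test first. This fragment lacks the domains that form the ATP site, so it has no motor to hold or use that fuel.

1. Run substrate alone, substrate with dialysis buffer, and the fluorescent strand alone with and without protein. These controls reveal spontaneous opening, buffer effects and direct effects of protein on the dye.

2. Stop a reaction with EDTA, SDS and proteinase K, and run it on a denaturing gel beside untreated DNA. Shorter products indicate a nuclease, which creates signal by cutting dye away from quencher.

3. Run another portion on a native gel, with a heat-separated marker. Include excess unlabeled copy of the fluorescent strand in the stop mix to limit reannealing, and treat a protein-free sample likewise. Protein-dependent release of intact strands shows real separation.

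4. Titrate the fragment and measure its binding to single-stranded and duplex DNA. Passive melting works by capturing strands as the duplex frays, so it should follow single-strand binding and require enough protein to coat the DNA.

5. Repeat with a longer or more GC-rich duplex. Melting by binding generally weakens as the duplex becomes more stable.

6. If you found cleavage, add an ion-exchange or size-exclusion step and assay across the fractions. Cutting that peaks apart from the fragment belongs to a contaminant.

7. Report what the gels support. Intact strands released in step with binding justify "destabilizes duplex DNA," whereas "helicase activity" would imply a motor that this construct does not contain.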